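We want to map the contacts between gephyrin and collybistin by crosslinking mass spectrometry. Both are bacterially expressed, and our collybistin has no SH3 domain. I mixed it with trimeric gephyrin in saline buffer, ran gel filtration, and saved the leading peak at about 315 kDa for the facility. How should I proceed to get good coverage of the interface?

Your saved peak probably contains gephyrin alone, leaving no collybistin interface to map. In plain buffer, trimers do not retain even SH3-lacking collybistin through a column. Repurify gephyrin and keep its higher oligomers, near 1.2 MDa. Add collybistin and Folch I brain lipids dissolved in 1% dodecyl maltoside, with proteins and lipid at about 17 µM each. Either higher oligomers or lipids should permit assembly, but together they work best. Collect the void peak, and crosslink only after confirming that it contains both proteins and exceeds single-protein controls with lipid.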